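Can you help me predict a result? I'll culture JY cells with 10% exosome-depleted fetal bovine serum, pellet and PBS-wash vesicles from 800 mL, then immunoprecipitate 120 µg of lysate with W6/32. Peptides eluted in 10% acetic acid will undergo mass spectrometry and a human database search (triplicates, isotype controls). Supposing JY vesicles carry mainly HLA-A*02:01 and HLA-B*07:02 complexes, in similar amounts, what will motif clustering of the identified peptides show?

W6/32 binds assembled class I heavy chain and β2-microglobulin across HLA-A, -B and -C, largely regardless of the bound peptide. Acid then releases the peptides, whose anchor residues reflect the grooves that held them. Clustering should therefore recover the allotypes in your lysate.

The antibody can also recognize some bovine class I, so could serum add a motif? Bovine complexes would have to make up a substantial share of the captured material. Exosome depletion removes much of the vesicle-bound supply, pelleting and washing remove most soluble protein, and JY vesicles are rich in HLA. Any remaining bovine peptides would generally also need to match a human sequence to be identified. A few conserved ones might pass, but far too few to reshape the clusters.

You should see two dominant motifs, mostly among 9-mers, with fewer 10- and 11-mers. The HLA-A*02:01 cluster will have leucine or methionine at position 2 and valine or leucine at the C-terminus. The HLA-B*07:02 cluster will have a strong proline at position 2 and mainly leucine at the C-terminus, with some phenylalanine or methionine, and often arginine at position 1 or 3.

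The two should be broadly comparable in size, although differences in peptide recovery and ionization mean the counts need not be equal. Expect a small remainder of unassigned or HLA-C*07:02 peptides, few identifications in the isotype controls, and the same two motifs in all three replicates.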